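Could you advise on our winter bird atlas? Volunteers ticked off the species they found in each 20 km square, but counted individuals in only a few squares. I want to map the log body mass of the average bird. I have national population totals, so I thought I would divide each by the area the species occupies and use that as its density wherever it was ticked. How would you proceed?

I would let every ticked species count once: add their log masses and divide by the number of species in the square. This usually matches the average over individuals at least as well as your densities would. Local numbers can be almost unrelated to body size, so omitting them costs little, whereas a national density can let a locally scarce bird dominate a square. The evidence comes from range maps, so check both versions against your counted squares, and use the densities only if they predict those squares better.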